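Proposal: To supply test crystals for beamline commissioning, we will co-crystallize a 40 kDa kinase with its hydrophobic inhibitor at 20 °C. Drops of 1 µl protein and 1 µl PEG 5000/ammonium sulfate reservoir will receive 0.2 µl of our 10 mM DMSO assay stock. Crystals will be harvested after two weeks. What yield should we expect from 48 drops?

Review: The plan borrows a stock from a dilute assay for a concentrated, mostly aqueous mixture. Dilution strips a solvent of its power, so a compound that stays dissolved at trace levels may separate at high ones. These drops will hold about 0.9 mM inhibitor in only 9% DMSO. The yield could be zero, leaving the beamline nothing to test.

Precipitation from a good DMSO stock can stop crystals growing, and another vehicle can rescue them. Please pilot 10 mM dry inhibitor in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, at 0.2 µl per 2 µl drop. It probably works through micelles and isn't widely tested, so run DMSO alongside, with protein-free and ligand-free controls for both. Base the promised yield on that pilot.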